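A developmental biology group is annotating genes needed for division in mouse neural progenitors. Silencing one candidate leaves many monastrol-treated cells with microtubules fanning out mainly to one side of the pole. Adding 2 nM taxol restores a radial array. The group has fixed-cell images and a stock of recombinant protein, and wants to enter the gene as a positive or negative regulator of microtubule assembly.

A one-sided aster that responds to taxol can result from losing either kind of regulator. Since both hypotheses allow the observation, the customary entry of "negative regulator" does not follow. We need quantities for which their predictions diverge.

First, removing a promoter should slow spindle rebuilding. Therefore, ice silenced and control cells for an hour, rewarm them, and follow prometaphase spindle volume, starting at time zero to account for surviving microtubules.

Second, adding a promoter should create polymer. Combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA controls stay unassembled. Read absorbance at 340 nm and verify filaments microscopically. Detecting inhibition requires enough tubulin for controls to assemble.

Third, a stabiliser should preserve polymer. Assemble 12 µM tubulin for an hour with 0–5 µM protein and no taxol, chill for 30 minutes, spin cold, and compare pellet/(pellet + supernatant).

Enter the direction on which cells and biochemistry agree. Support for the opening premise is limited and inconsistent across laboratories, so use these measurements to test it in progenitors.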